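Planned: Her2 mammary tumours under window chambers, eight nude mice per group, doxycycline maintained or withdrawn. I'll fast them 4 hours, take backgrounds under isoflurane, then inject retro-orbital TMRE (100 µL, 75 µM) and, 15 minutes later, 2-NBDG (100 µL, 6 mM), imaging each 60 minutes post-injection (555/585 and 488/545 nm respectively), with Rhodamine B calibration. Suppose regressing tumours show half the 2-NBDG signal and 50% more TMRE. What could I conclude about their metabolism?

Paired TMRE and 2-NBDG imaging was developed in thin, perfused window-chamber tissue. It relies on separable signals, tracer doses that leave metabolism largely undisturbed, and reasonably comparable delivery, so each needs checking for regressing tumours.

The probes could interfere with each other, but the optics leave little room for it. 2-NBDG barely absorbs at 555 nm, and TMRE emits little at 545 nm. Energy transfer would require the dyes to lie within nanometres, whereas one is mainly cytosolic and the other concentrates in mitochondria. Biologically, 7.5 nmol of TMRE averages roughly 0.3 µmol per kilogram, and 0.6 µmol of 2-NBDG is small beside the circulating glucose pool. TMRE also has 15 minutes to load before the second probe arrives. Interference would have to differ greatly between identically dosed groups to halve one signal, which is unlikely.

Regression could also change perfusion and viable cell density, neither of which Rhodamine B corrects, since it calibrates the instrument. However, poorer delivery or cell loss would tend to lower both signals, and better delivery would tend to raise both. Large changes in opposite directions are hard to explain this way, and imaging at 60 minutes reduces the contribution of circulating dye.

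Doxycycline itself can inhibit mitochondrial translation, so withdrawal might contribute independently of Her2. At usual induction doses, this is probably secondary to switching off the tumour's driving oncogene, although attributing the change solely to Her2 would need a doxycycline-independent tumour control.

The reasonable conclusion is that regressing tumours take up less glucose analogue and have greater mitochondrial polarisation or more polarised mitochondrial mass, consistent with a shift from glycolysis towards mitochondrial metabolism. The percentages describe probe accumulation, so they do not mean that glycolytic flux has halved or that respiration has risen by 50%. Those claims would need lactate and oxygen consumption measurements.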